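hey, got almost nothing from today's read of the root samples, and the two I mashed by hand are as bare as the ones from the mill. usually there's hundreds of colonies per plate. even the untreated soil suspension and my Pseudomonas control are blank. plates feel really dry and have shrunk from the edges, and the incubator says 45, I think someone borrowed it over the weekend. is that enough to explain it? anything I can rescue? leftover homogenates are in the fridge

Yes, that's enough. Most root and soil bacteria won't grow at 45 °C, including the usual Pseudomonas strains, and the dried agar fits. With both controls blank and hand-mashed samples just as bare, there's no reason to blame the mill.

The fridge homogenates are your rescue, so replate today on fresh agar. Mix well, make new dilutions, and plate your usual range plus one step more concentrated, along with the soil suspension and Pseudomonas from stock. Use 25 to 28 °C or your normal setting, checked with a separate thermometer. If the incubator is still suspect, a box on the bench works, just a day or two slower.

A few days at 4 °C usually leaves plenty alive, but counts and composition can shift. They should be fine for isolates and rough comparisons among samples stored alike. Note the delay, and use fresh roots if you need counts comparable with earlier runs. Freeze some of each homogenate in 15 to 20% glycerol as a backup too.

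Don't count the old plates, since anything that recovers will be biased towards heat survivors. If the control grows this time but the roots don't, suspect storage and resample. And tape a note with your temperature and dates on the incubator door.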